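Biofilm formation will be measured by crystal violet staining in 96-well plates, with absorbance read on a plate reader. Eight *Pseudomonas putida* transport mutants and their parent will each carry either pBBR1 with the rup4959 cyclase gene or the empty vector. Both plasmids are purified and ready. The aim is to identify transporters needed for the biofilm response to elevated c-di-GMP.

Plasmids will be delivered by triparental mating, using an *E. coli* donor and a pRK600 helper. One laboratory reported that electroporation, unlike conjugation, rearranged such constructs, at an unstated frequency. A resistant clone with an inactive cyclase could mimic an unresponsive mutant in our wells. We will therefore score at least 50 exconjugants per strain for wrinkling and assay every type. For smooth or unresponsive strains, we will sequence the recovered plasmid, cure it, mate again, and score another 50. Assigning a persistent defect to a transporter will also require complementation.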